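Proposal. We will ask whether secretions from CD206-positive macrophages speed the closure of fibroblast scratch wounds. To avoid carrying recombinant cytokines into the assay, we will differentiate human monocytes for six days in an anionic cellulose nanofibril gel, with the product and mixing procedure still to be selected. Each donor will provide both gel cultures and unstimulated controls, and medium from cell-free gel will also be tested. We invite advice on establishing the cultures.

Review. Many readers will fear that substances leaching from the gel could affect the fibroblasts, but the cell-free control addresses that.

My concern is that the material responsible for inducing the phenotype is defined only by its charge. Where cells distinguish between chemical groups of like charge, such a specification lets a purchasing decision determine which population is studied.

Monocytes do make this distinction, by a mechanism that remains unexplained. The usual commercial gel is carboxylated and yields some 40% CD206-positive cells, while sulfate yields nearer 25%. With either, the medium would be conditioned mainly by negative cells, and an absence of effect could be wrongly attributed to the positive ones.

The proposal should name phosphorylated fibrils, which yield about 80% at similar stiffness and substitution. Specify a 0.5% gel, and preserve that concentration as far as possible by adding everything in concentrated form: one part 10× PBS to 19 parts gel, and then one part cells to 20 parts salted gel. Since support for this material comes from small donor groups, measure each donor's CD206-positive fraction when the medium is collected.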